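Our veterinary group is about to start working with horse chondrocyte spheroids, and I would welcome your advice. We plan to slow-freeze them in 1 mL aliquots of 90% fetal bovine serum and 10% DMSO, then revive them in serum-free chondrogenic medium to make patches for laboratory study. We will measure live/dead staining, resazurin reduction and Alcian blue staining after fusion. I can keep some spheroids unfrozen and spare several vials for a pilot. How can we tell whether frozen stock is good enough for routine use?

Pay most attention to the first quarter of an hour after thawing. When human cartilage microtissues go directly into serum-free medium, their outer cells die and their metabolism falls, even though overall viability looks quite good. After fusion they show lasting seams that lack glycosaminoglycan, presumably where the dead cells lie. Washing down through serum reduces that damage. Your horse spheroids may respond similarly, so build the pilot around the transfer.

1. Divide one batch into three groups: never frozen, thawed with direct transfer, and thawed with serum washes. Match their days in culture before fusion.

2. Set a bath to 37 °C and use it for both the vials and the solutions.

3. For the washed group, empty each aliquot into 10 mL of medium containing 90% fetal bovine serum and no DMSO. Let the spheroids settle and draw off the liquid.

4. Add medium with 50% serum and wait five minutes. Replace it with 10% serum and wait five again. Then wash into your serum-free medium.

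5. Image live/dead staining on a confocal microscope, including some spheroids killed with ethanol to confirm that the dead stain works. Look specifically for a dead rim, which a single percentage would conceal.

6. Read resazurin alongside the images. A low value by itself can mean either death or reduced activity, and human tissue often starts out sluggish even when washing has kept almost all of it alive.

7. Fuse every group under 2% oxygen. Human constructs develop pale joints at 20% without ever being frozen, and you want to avoid that confusion.

8. After fourteen days, stain sections from all groups together with Alcian blue, and compare both the joints and the general intensity with the unfrozen patches.

Accept frozen stock if its patches come close enough to those controls for your purposes. Make the serum washes your routine unless direct transfer matches the never-frozen group in your own hands.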